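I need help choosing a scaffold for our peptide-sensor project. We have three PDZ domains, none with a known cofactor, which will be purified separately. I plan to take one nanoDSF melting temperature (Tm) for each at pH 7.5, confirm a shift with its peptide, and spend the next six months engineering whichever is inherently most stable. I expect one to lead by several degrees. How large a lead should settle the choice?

No lead should settle it until you know that it belongs to the protein. Separate preparations may carry different amounts of stray metal, so you could choose a scaffold whose advantage disappears in the next batch. The wall-binding domain of a Trichophaea saccata muramidase has a high Tm that drops on Chelex treatment, most likely through metal removal. Check your candidates for the same behavior before ranking them.

First, halve every protein and peptide stock, keeping one half untouched. Rinse Chelex and equilibrate it with your buffer until it stays at pH 7.5, since new resin is alkaline.

Second, treat each protein, each peptide and the buffer in its own tube. About 50 mg of resin per mL for an hour on a gentle mixer is a sensible first attempt. Separate the liquids from the beads into metal-free plastic, then verify pH and protein concentration.

Third, melt four samples per candidate in triplicate: untreated alone, untreated with untreated peptide, treated alone, and treated with treated peptide. Hold concentration and ramp rate constant, and repeat at any other pH you will quote.

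Fourth, calculate Tm(untreated) − Tm(treated) for each domain. Take its binding shift as Tm(treated, with peptide) − Tm(treated, alone). A domain can lose baseline stability and still bind.

Fifth, follow up any drop larger than replicate scatter, so that you do not reject a good scaffold because the resin harmed it. Metal removal is supported when about 1 mM pH-matched EDTA lowers the untreated sample similarly and about one equivalent of zinc brings the treated sample back. Otherwise, hold that candidate's ranking while you examine other metals, pH and damage.

Finally, record the treatment and file the untreated numbers "as purified". Among domains that retain their peptide shift, choose the one with the highest validated treated Tm, counting leads within replicate scatter as ties.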